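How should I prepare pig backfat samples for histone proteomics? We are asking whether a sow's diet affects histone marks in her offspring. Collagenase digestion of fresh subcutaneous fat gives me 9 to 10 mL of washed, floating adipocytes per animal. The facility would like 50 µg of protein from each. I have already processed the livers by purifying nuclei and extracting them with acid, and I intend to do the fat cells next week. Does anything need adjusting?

Yes. Put the intact fat cells straight into acid and leave out the nuclear purification. That choice matters more than any other adjustment.

Liver cells are packed with cytoplasmic protein, which makes purifying their nuclei worthwhile. A white adipocyte is mostly a drop of oil, and oil will float away just as well after acidification. Acid also brings down most of the nonbasic protein. Going through nuclei may leave you with only a third to a half of the protein you could have had, which could put you below the facility's requirement.

Draw off the medium and add 0.33 M (0.66 N) H₂SO₄. There is no established ratio, so begin with a volume equal to the packed cells. Only water dilutes the acid, so its final strength is 0.33 M multiplied by the acid volume and divided by the total aqueous volume, acid included. Give the mixture five Dounce strokes right away, spin for 10 minutes at 250 × g, and aspirate the oil.

Save everything underneath, since histones can be in both the sediment and the liquid. Mix the two, transfer them to a fresh tube and turn it slowly for 2 hours at 4°C. Clarify for an hour at 100,000 × g and 4°C, unless you have verified a lower speed. Precipitate the supernatant with 25% trichloroacetic acid.

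For human cells, that volume should supply around 100 µg by Bradford assay. Histones account for about two thirds of the staining, although comigrating globins and fatty acid binding protein can flatter that estimate. Add chromatography if you need thorough variant coverage.

Support for this method comes from human cells only, so try a spare pig sample first. Immunoblot matching cell equivalents of starting cells and extract, and adjust the acid volume until practically all H3 and most H2B are recovered.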